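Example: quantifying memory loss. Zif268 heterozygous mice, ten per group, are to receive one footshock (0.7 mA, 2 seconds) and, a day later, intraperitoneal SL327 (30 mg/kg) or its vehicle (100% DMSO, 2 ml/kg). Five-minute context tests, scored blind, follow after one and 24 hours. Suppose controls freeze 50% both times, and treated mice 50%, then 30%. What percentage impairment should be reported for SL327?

The comparison that isolates SL327 is treated against vehicle mice at the same test. Undiluted DMSO deserves a thought, because 2 ml/kg is roughly 2.2 g/kg and can cause discomfort or reduced movement that might be scored as freezing. However, both groups receive it, and controls freeze equally at one hour, when acute effects should be strongest, and at 24 hours. To create the later gap, it would have to act differently in the treated group, and nothing here suggests that. At 50%, the baseline also leaves ample room to see a change in either direction.

The first five-minute test could itself cause extinction, lowering freezing the next day. But controls have the same exposure and show no decline, so there is no ordinary extinction or forgetting to subtract. Equal freezing at one hour also argues against poorer initial learning or an acute retrieval deficit in the treated mice.

Report a 40% impairment in freezing relative to vehicle at 24 hours, calculated as (50 − 30)/50, alongside the absolute difference of 20 percentage points and a confidence interval from the individual mice. There is no impairment at one hour, so don't average the two tests. The pattern is consistent with disrupted reconsolidation in these Zif268 heterozygotes, although claiming that the loss depends on recall would need a group given SL327 without the first test.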